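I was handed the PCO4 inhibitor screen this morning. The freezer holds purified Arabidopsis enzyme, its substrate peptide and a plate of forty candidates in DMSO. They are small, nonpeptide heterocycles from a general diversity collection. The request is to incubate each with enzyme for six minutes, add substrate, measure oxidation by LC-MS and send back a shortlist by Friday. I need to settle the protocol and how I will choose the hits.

Is there any reason to drop that incubation? I would worry if these were unreactive imitations of the substrate peptide. Given time alone with PCO4, those can leave it running several times faster, so that an inhibitor reads as an activator. But my plate holds small heterocycles unrelated to the substrate. That concern doesn't carry over, and the wait gives slow binders time to act. I'll run the job as requested.

I'll make the enzyme solution at pH 8 with 0.2 µM PCO4, 40 µM Fe(II) and 2 mM ascorbate, and add each compound at twice its intended screening concentration. DMSO must be equal in every well. Vehicle wells spread across the plate will show me the scatter, and wells without enzyme will show background oxidation.

The starting solution will contain 40 µM substrate and 10 mM TCEP in the same buffer. Once enzyme and compound have had six minutes at 25 °C, I'll add an equal volume of it. That leaves 0.1 µM enzyme and 20 µM substrate. I should stagger the starts so that every well, controls included, waits equally long.

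I'll take samples into formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes, subtract background and fit the linear portion of each trace. My score will be the compound's slope divided by the mean DMSO slope. Anything below one by more than the control scatter gets repeated, and repeatable hits get a dose-response curve with the same six-minute incubation.

The ordinary cautions about small molecules still apply. I'll look for precipitate, check that hits don't suppress the product's signal in the instrument, and flag likely iron chelators, since this enzyme needs its metal.

Friday's shortlist will give relative rates, any confirmed potencies and the incubation time. My first task is to book the LC-MS.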